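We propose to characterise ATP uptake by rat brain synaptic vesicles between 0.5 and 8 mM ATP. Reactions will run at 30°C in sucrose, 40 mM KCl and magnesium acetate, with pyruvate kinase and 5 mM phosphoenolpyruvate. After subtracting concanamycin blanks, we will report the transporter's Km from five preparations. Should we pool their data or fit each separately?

Review. ATP depletion by the pump is the customary objection, but you have included regeneration. My concern is that every curve shares the same concentrated supporting ingredients. When additives so greatly outnumber a protein, incidental binding can govern its activity, and the error repeats in every replicate. Flow cytometry offers a precedent: blood-like albumin levels can raise a binding signal, possibly by crowding, and mimic better affinity without moving the negative controls.

Your candidates are chloride and phosphoenolpyruvate. In bovine chromaffin granule membrane vesicles, the chloride optimum rises with ATP, for unexplained reasons, and uptake collapses above it although the membrane potential largely holds. Just 20 µM or so of phosphoenolpyruvate halves their uptake. I can only suspect the same of synaptic vesicles, but if so, your signal would be small, your low-ATP points especially depressed, and your Km misleading under either analysis.

Please regenerate with creatine phosphate and creatine kinase, and add no sulfate or phosphate, which also inhibit the bovine system. Then pilot 0, 2, 5, 10, 20, 40 and 100 mM chloride at each ATP concentration, balanced with acetate, and monitor potential with oxonol V. If the behaviour carries over, the peaks should move rightward as ATP rises. In that case, retune chloride for each ATP level when reporting peak uptake. Fit preparations separately, and state the chloride concentration to which each Km applies.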